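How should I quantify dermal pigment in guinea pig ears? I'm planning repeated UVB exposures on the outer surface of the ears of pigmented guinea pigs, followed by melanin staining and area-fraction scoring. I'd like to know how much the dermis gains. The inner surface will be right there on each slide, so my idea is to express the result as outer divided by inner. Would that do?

Include matched, unirradiated guinea pigs. In young female C57BL/6J mice, repeated dorsal ear UVB raises exposed dermal melanin but brings the shaded dermis below unirradiated levels, so a ratio like yours exaggerates the gain. That isn't established for guinea pigs, so check it in yours.

Stain both groups together and score epidermis and dermis individually. Compare each surface, and their sum, between groups. If the inner dermis is lower in irradiated animals, your ratio is inflated. Take your estimate from outer dermis versus control outer dermis, and use the sum to judge overall gain.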